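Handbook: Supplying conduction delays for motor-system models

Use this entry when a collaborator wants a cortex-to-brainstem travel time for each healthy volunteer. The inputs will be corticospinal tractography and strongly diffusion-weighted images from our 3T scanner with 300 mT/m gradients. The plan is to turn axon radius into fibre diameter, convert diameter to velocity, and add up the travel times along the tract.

Velocity scales roughly with diameter, so radius error passes straight into the delay. In this tract, the spherical-mean radius typically exceeds the spherical-variance radius by around 10%. Both reproduce on rescanning, so a stable delay can still be wrong.

1. Collect 120 directions at b₁ = 6 and 240 at b₂ = 30 ms/µm², with Δ/δ = 30/15 ms. Obtain intracellular parallel diffusivity D∥ from shells up to b = 6, since the variance calculation needs it.

2. Select coherent segments with high signal-to-noise ratio. Crossings destroy the variance signal, and individual voxels are too noisy to compare.

3. Fit spherical harmonics through order six, using a Rician likelihood to account for the noise floor. Average the zeroth-order norm M and second-order norm V per segment.

4. Calculate both radii, because either alone conceals the mismatch. This step matters most. Use Q = M₁/M₂ for the mean and Q = (V₁/V₂)[1 − 3/(2b₂D∥)]/[1 − 3/(2b₁D∥)] for the variance. Then D⊥ ≈ ln[Q√(b₁/b₂)]/(b₂ − b₁) and r⁴ = (48/7)δ(Δ − δ/3)D₀D⊥, where D₀ = 2.5 µm²/ms.

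5. Apply paired tests and Lin's concordance. The radii should coincide under the single-cylinder model, and if they do, you may proceed to delays.

6. Before accepting a gap, process synthetic cylinders with matching acquisition and noise, and sweep D∥ from 2.0 to 2.6 µm²/ms in the real data. A missed radius or a vanishing gap sends you back to the scan or fit. Otherwise, the model is the likely problem.

7. Do not pick a winner. Variance removes simulated somas, but simulated astrocytes and oligodendrocytes enlarge both radii, and noise biases variance more. Nobody has established the cause in tissue.

8. When the gap remains, send two sets of delays, each marked as derived from an effective MR radius, and have the collaborator run the model with both.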